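When does equal treatment make an unequal test? Yeast that relies on a plant enzyme should stop growing when a herbicide blocks that enzyme. But some herbicides work better in acidic medium and others worse, probably partly because of uptake, so one medium can make a susceptible enzyme appear resistant.

Gene-finding programs learn from known genes supplied with some surrounding DNA. Giving every program the customary long stretch can markedly reduce the accuracy of one while leaving its rival unharmed. The cause is unknown. In both cases, a seemingly neutral default handicaps particular candidates.

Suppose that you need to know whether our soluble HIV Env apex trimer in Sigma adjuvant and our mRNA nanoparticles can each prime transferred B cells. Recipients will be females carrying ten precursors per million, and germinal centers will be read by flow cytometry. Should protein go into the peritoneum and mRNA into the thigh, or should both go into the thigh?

The second design imposes a single default on materials with different needs, and so risks underrating one. Route is the equivalent of acidity or flank length, and protein is the handicapped candidate. You could end up rejecting a sound immunogen. Unlike a flank length, though, a new route also changes where you must look for the result.

This formulation barely primes rare precursors intramuscularly, possibly through loss of trimer structure, yet the same dose works intraperitoneally. Use separate routes, and treat any ratio as a comparison of whole regimens.

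1. Mix 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes.
2. Inject it intraperitoneally 24 hours after transfer. Give the mRNA group 10 μg intramuscularly.
3. Add intramuscular protein as a route control.
4. On day 13, take spleens after intraperitoneal injection and inguinal nodes after thigh injection.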